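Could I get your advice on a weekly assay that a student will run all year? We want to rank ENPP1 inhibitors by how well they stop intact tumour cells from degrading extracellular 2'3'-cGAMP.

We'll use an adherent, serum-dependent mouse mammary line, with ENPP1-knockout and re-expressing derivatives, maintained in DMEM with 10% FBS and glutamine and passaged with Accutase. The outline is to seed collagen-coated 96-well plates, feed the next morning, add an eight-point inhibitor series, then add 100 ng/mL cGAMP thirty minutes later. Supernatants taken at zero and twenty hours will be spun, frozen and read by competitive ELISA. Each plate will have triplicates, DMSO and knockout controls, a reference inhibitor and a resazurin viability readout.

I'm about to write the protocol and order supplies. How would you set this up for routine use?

The ranking will only mean what you want if the cells' own ENPP1 accounts for most of the cGAMP that disappears, so I would start with the other ways its concentration could change.

Cells can import and export cGAMP, but their volume is tiny relative to the medium, and endogenous output is unlikely to rival your addition of roughly 150 nM. The knockout should reveal substantial transport. Toxicity could mimic inhibition, but resazurin covers that reasonably well. Any surface enzyme lost to Accutase should largely recover overnight.

The morning feed concerns me more. If you use maintenance medium, the assay runs for twenty hours in 10% FBS, which contains soluble bovine ENPP1 activity that can degrade cGAMP. Standard heat inactivation cannot be assumed to remove it all. Your compounds would probably inhibit that enzyme too, giving convincing curves and a working reference inhibitor while the ranking partly reflected the wrong species and varied with serum lot. Knockout wells would also lose cGAMP, but a student could easily attribute that to uptake. Subtracting their loss would not fix it, because both enzymes draw on the same shrinking pool.

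Simply omitting serum could stress this line over twenty hours, so the replacement medium needs to support it. Collagen will help attachment but will not supply growth factors.

I am fairly confident that serum is a real risk, although its size depends on your lot, and I would keep your outline with two changes. First, seed in complete medium, then wash gently at the morning feed and switch to serum-free DMEM with glutamine, recombinant albumin, insulin, transferrin, selenium and EGF. Confirm before ordering in bulk that this keeps the cells healthy for twenty hours and leaves measurable ENPP1-dependent degradation. Second, include cell-free wells on every plate, taken through the same serum exposure, washes and cGAMP addition. If cGAMP stays stable there and largely persists over knockout cells, you can reasonably attribute the ranking to cellular ENPP1.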